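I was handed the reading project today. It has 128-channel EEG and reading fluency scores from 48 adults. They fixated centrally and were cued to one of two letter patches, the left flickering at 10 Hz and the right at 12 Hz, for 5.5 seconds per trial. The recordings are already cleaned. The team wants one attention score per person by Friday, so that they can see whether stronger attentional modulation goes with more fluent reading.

The correlation will depend on where I measure that score. My first impulse is to pool conditions and take the biggest contralateral responses. Pooling avoids circularity, but assumes that attention just scales a fixed map. The modulation can sit ipsilateral to the patch, in which case I could be correlating reading with noise. Contralateral gain occurs too, and how much peak sites lose is not established, so I need to search both sides.

I'll cut the first 0.5 seconds, then detrend and Fourier transform the remaining five, which hold whole cycles of both tags. From the single-trial coefficients F, I'll get evoked power, |mean(F)|², for every electrode and condition. Each person then gets an attended-minus-unattended map for each patch.

Next I'll define neighbours, about seven per electrode, with links across the midline. I'll compute paired t-values, keep those with p < .05, and sum connected values sharing a sign. For the null distribution, I'll randomly flip the signs of people's entire maps 2,000 times and save the largest absolute cluster sum each time. With two tags, a cluster must beat the 97.5th percentile in absolute value.

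Scoring people at sites they helped select would inflate their scores, so I'll repeat the search leaving each person out. Within the resulting electrodes, I'll average that person's power, take the square root, and compute (attended − unattended)/(attended + unattended). I'll average over the tags that yield clusters. If neither does, I'll tell the team that I have no supported region to score.

Before correlating, I'll plot both conditions beside their difference to see whether it is displaced. Both tags are in the alpha band, and spontaneous alpha is stronger ipsilateral to the attended side, so I also want the effect to peak narrowly against adjacent bins. Only then will I open the reading scores.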